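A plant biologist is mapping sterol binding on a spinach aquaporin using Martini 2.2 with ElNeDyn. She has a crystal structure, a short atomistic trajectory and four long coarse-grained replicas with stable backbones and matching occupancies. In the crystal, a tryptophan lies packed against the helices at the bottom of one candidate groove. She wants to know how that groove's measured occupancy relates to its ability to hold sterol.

The tryptophan shapes this groove, yet the elastic network links only backbone beads. Its ring could turn into the lipid in every replica without disturbing backbone RMSD.

Define x as the distance from its outermost bead to a core backbone bead, and classify frames by comparing x with the bead-mapped crystal structure. Of N frames, fN are native and (1 − f)N are flipped. Occupied frames number fN·p_native + (1 − f)N·p_flipped. Dividing by N gives

p = f·p_native + (1 − f)·p_flipped.

The departure from native occupancy is therefore (1 − f)(p_flipped − p_native). It can have either sign, because a ring can obstruct sterol or supply contacts. Extra replicas cannot remove it.

If the ring stays outward although crystal and atomistic data keep it inward, bring f toward one with V = ½k(x − x₀)², where x₀ is the reference distance. This potential's Boltzmann distribution has variance RT/k, so start at k ≈ RT/σ², using the atomistic standard deviation σ.

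Restart inward, retain the restraint throughout equilibration and production, verify x, and report both occupancies. A ring that stays put needs no restraint.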